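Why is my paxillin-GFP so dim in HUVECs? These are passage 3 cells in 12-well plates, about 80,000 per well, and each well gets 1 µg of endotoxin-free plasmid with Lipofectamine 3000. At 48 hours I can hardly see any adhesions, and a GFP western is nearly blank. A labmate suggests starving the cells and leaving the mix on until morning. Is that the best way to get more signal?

Skip both suggestions. Overnight complexes can kill endothelial cells, and full growth medium is fine. Your cells are likely treating the plasmid as an infection and silencing it through TBK1/IKKε, so try the inhibitor MRT67307.

You only need 2.5 µg DNA per million cells, which makes **200 ng** for your wells. Put that and 0.4 µL P3000 in 100 µL Opti-MEM, mix with 1.5 µL Lipofectamine 3000 in another 100 µL, and give it 10 minutes.

Spike the medium to 5 µM MRT67307 and add the mix straight away. Four hours later, rinse and **put 5 µM back in**. If you forget that second dose, you lose the benefit. Wash the drug off at around 24 hours and image the following day.

Expect something like four- to fivefold more protein in aortic endothelium. HUVECs may differ, so titrate from zero to 5 µM with 200 and 400 ng. Count green cells as well as blotting, since a stronger band doesn't tell you how many were transfected. Also check that the adhesions look normal.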